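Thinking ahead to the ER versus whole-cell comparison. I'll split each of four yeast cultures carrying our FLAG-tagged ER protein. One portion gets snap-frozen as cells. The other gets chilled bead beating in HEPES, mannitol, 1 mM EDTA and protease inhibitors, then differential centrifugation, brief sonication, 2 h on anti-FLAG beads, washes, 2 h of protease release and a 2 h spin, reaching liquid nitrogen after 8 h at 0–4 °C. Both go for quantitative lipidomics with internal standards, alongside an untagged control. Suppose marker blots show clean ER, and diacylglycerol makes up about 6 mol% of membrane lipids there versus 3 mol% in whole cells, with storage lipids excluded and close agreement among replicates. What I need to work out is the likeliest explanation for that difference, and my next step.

Let's ask what could add three points of diacylglycerol to only one portion. Bead beating mixes enzymes with membranes for eight hours, and protease inhibitors won't stop lipases. However, EDTA suppresses magnesium-dependent Pah1 and calcium-dependent phospholipase C, dilution starves synthesis, and cold slows everything. Metal-independent phosphatases survive, but they would need to consume an amount comparable to the whole phosphatidate pool, or have it replenished. Some drift is plausible, but a doubling is less so.

Could handling add or select diacylglycerol? HEPES and mannitol don't extract lipids, brief chilled sonication hardly hydrolyses them, and the release protease cuts peptide bonds. Beads and tubes could retain droplets or contribute background, which triacylglycerol levels and our untagged control would expose.

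Meanwhile, the ER makes diacylglycerol as a biosynthetic intermediate, and our whole-cell denominator includes plasma membrane rich in sterol and sphingolipid. A twofold difference is quite reasonable.

We should therefore read this as most likely real ER enrichment. Next, we can freeze crude membranes immediately and after eight hours in the same cold buffer, comparing diacylglycerol, phosphatidate and lysolipids, and include fresh lysate to cover the early steps. Stable levels would support the enrichment, whereas a rise approaching three points would overturn it.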